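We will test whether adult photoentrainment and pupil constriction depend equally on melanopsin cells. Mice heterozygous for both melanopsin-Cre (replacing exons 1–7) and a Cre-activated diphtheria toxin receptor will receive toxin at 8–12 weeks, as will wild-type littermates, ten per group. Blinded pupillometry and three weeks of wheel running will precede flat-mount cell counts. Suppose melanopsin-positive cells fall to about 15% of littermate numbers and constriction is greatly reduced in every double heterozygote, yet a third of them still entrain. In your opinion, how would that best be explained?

Both responses rely on melanopsin cells to relay light information, but they use it differently. The pupil gives a graded response within seconds, so losing most of its input weakens it directly. The clock integrates light over hours and needs only a small daily phase correction, which a sparse input can supply.

Wild-type littermates do not control for the missing melanopsin copy or lifelong Cre and receptor expression. However, one copy supports essentially normal responses, and mouse cells generally tolerate Cre and the receptor without toxin. Any slight prior impairment would also be shared by all the double heterozygotes and would make entrainment harder, so it would not explain its persistence.

With about 15% of cells left, modest differences in survivor number, subtype or projection to the suprachiasmatic nucleus could separate the mice that entrain from those that free-run. The best explanation is that both functions depend on these cells, but entrainment can manage with fewer, and a third of the mice retained enough to stay above that threshold.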